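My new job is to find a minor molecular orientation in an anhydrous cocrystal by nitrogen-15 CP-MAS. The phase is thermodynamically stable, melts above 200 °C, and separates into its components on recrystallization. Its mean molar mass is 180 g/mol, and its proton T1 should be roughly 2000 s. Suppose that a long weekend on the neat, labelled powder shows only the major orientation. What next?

Heating from spinning is the obvious worry, but a modest temperature rise won't melt this solid.

What matters more is the idle time attached to every scan. Averaging improves sensitivity only as the square root of the repeats, so a slowly recovering sample soon exhausts any booking. I get about 33 scans daily. Tripling the sensitivity of a three-day run would take nearly a month, and giving up could mean wrongly calling the crystal fully ordered.

I should shorten the recovery instead. Although a dry additive sounds unlikely to affect crystal interiors, milling with copper(II) chloride can bring an amide solid solution from a T1 above 1000 s to around 1 s without changing its form. Spin diffusion probably provides the connection. Nitrogen CP also draws on proton magnetization, so I suspect it would benefit, provided my cocrystal tolerates both grinding and copper.

I'll keep some back and give 100 mg a solvent-free milling with 1.2 mg of anhydrous CuCl2 (1.6 mol%), for 30 minutes at 30 Hz. Diffraction before and after should reveal any separation or amorphization. If there's neither, I'll remeasure T1 and recycle at 1.3 times it, checking any fitted populations against an undoped crystal's refinement.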